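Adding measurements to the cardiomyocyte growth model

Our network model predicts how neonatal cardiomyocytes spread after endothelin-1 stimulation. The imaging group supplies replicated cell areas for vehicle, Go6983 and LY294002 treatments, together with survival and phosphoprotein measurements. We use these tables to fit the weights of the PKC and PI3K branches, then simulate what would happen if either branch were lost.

An inhibitor's effect on cell area includes everything that the compound touches. Cardiomyocytes are rich in L-type calcium channels, reportedly affected by both drugs, so fitting the tables directly may count one channel effect as two kinase branches. Tight replicates, good survival and lowered phosphoproteins cannot distinguish these models.

1. Enter each treatment under its drug name, so that the target remains an open question.
2. Request a structurally unrelated inhibitor for each kinase, with proof of lasting suppression. This is the most informative addition. For PI3K, use replenished wortmannin at 1 µM or below and monitor phospho-Akt.
3. Request nifedipine and diltiazem dose curves, with and without endothelin-1, to learn whether channel blockade mimics the hits.
4. Request activator-only wells, such as PMA. These constrain sufficiency, though PMA says nothing about atypical PKCs.
5. Fit a kinase weight only where independent interventions agree. Otherwise, simulated deletions merely replay a drug effect.
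6. Mark any channel branch as tentative until knockdown and calcium influx measurements support it, because concentrated blockers also act elsewhere.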